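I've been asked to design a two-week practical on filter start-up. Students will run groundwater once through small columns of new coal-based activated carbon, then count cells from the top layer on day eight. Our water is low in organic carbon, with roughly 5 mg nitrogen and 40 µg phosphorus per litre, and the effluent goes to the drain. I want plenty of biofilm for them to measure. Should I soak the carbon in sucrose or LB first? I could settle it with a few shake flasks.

Flasks would steer me towards LB, because mineral shortage holds back growth on sucrose in a closed batch of such water. In once-through columns, I should expect sucrose to give about five times as much biofilm as LB, at a temporary peak near day eight. Flow might replenish the minerals, though that is unproven. Any comparison therefore belongs in columns at the class's flow rate. Our setup suits sucrose, so I'll shake the carbon in sterile 5.9 g/L sucrose, 4 mL per gram, for 24 hours, rinse for 24 hours in sterile purified water, and pack.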